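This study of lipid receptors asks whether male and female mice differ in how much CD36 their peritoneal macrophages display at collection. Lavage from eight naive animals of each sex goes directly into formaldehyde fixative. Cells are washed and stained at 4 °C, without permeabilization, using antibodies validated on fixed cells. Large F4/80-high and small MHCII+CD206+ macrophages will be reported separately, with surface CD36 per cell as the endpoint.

Surface staining will be analyzed at face value. It can mislead when used to predict fatty acid uptake by live, warm cells, because MHCII-high macrophages gain surface CD36 within 20 minutes at 37 °C and the dimmer MHCII+CD206+ subset takes up more BODIPY C16. Our endpoint is display at collection, and immediate fixation stops subsequent receptor movement. The stain therefore measures the quantity of interest, and no warmed aliquot or metabolic panel is required.

We will gate intact single cells, identify the two subsets, and record median CD36 fluorescence for each. Each subset's fluorescence-minus-one median will be subtracted, since autofluorescence differs between them. Fixation time, antibody lot and cytometer settings will be held constant, and both sexes will be included in every batch.

The mouse will be the unit of replication. We will fit a mixed model with sex, subset and their interaction as fixed effects and mouse as a random effect. Estimates and 95% confidence intervals will be reported as differences in surface CD36 staining at collection.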